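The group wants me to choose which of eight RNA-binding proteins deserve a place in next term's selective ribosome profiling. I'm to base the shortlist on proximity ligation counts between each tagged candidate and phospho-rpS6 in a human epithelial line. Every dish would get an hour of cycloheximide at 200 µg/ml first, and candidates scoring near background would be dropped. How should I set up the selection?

I could discard a real ribosome partner this way. In HeLa cells, that regimen or emetine reduces one RNA-binding protein's signal, although 100 µg/ml cycloheximide for 15 minutes spares it. I can't assume how our eight will respond, so each gets a drug-free dish, compared against tag-only background. Any stabilization will use the brief treatment, accepted only where counts match untreated cells. I won't label losses as release without measuring both antibody targets and running a sucrose gradient. No candidate comes off my list on drug-treated counts alone.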